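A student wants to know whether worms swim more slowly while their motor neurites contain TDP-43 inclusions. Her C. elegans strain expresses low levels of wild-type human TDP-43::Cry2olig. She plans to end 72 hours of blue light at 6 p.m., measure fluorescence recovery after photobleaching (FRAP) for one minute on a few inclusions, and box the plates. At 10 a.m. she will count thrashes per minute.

A minute of FRAP reports exchange during that minute and cannot reveal loss over hours.

**If FRAP shows no recovery, will the inclusions be there at 10 a.m.?**
She should expect them to be gone. Such inclusions look immobile through six hours of darkness but disappear after roughly twelve, and she would be waiting sixteen. Whether they come apart or the neurons clear them is unsettled.

**How should she rearrange the experiment?**
She should end illumination at 10 a.m., start at once and finish by 4 p.m. An immediate start is practical, though not proven better than a delayed one. She also needs the same strain kept dark and illuminated Cry2olig-only worms, because the fusion impairs movement without light and Cry2olig alone mildly impairs crawling.

**Can she trust that window in her strain?**
Labs get differing results, so she should count inclusions along a fixed length of intact neurite at 0, 6, 12 and 24 hours and at the assay's end. She needs constant settings, age-matched unilluminated siblings and a fresh cohort each time, since blue imaging light can reactivate Cry2olig. If counts drop early, she should finish before the drop.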